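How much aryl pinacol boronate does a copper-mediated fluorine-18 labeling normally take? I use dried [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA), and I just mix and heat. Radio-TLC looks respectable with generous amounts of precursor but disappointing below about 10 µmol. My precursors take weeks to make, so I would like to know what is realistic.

Around 7 µmol can be enough, provided the boronate goes in last, after the copper and fluoride have stirred for 5 minutes at room temperature. That pause can give about twice the conversion at small loadings. With mix-and-heat, you may be spending precursor to make up for omitting it.

Dry the activity with little base (0.75 µmol tetrabutylammonium bicarbonate), dissolve it in 200 µL n-butanol, and add 7 µmol copper complex in 100 µL DMA. After the five-minute stir, add 7 µmol boronate in 300 µL DMA. Give it 10–15 minutes at 110 °C, then cool it and quench with 1 mL water. A combined copper and boronate stock defeats the purpose.

The supporting evidence is slim, so test each new substrate in replicate with and without the pause before cutting both reagents further. Do not expect it to rescue hindered, ortho-substituted boronates, and test afresh for other fluoride sources or precursor classes. Use HPLC standards to confirm both product identity and separation from the protodeboronated byproduct.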